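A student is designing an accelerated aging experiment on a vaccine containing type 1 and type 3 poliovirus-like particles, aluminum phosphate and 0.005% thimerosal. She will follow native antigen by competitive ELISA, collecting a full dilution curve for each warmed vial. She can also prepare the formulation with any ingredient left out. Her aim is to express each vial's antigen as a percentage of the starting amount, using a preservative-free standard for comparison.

Question 1. The usual analysis forces every curve to take the standard's shape, although samples may not share it. Why does that matter here?

Answer. Thimerosal at this concentration brings down the maximum optical density (OD) and changes the slope, even in vials that were never warmed. Aluminum phosphate has no comparable effect. In a competitive assay, lost signal is scored as antigen, so her percentages could come out too high, by a margin she must determine herself.

Question 2. Where might the distortion originate, and how can she narrow it down?

Answer. Thimerosal carried onto the plate might act on the coating antigen or antibody, or it might instead modify the vaccine particles, though simple loss of epitopes would push OD upward. She should fill one plate with antibody plus dilutions of antigen-free placebo and unstressed 100% and 50% samples, each with and without full-strength thimerosal. She then compares plateaus and slopes and calculates recovery against references with and without preservative. A fall in the placebo proves interference, since those wells contain no sample particles. A difference appearing only with antigen directs her to investigate damage.

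Question 3. If the placebo signal falls, how should she proceed?

Answer. Her leading option is an unstressed 4 °C reference containing every ingredient, diluted and assayed with the aged vials. She fits OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration, and lets only EC50 vary for the samples. Percent remaining is 100 × reference EC50/sample EC50.

Damage already in that reference goes unseen, including decay in storage. She therefore adds a preservative-free arm with its own reference, treating their difference as damage only after interference is gone.

She should accept the matched reference at 80–120% recovery with no more than 20% relative standard deviation. Outside those limits, she should try taking thimerosal out or equalizing it between wells.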